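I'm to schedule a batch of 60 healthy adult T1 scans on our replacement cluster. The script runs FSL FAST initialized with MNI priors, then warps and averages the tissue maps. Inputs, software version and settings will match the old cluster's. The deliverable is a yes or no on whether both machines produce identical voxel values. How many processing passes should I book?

The shared starting assumption catches my eye, since a fit can bury a wrong premise in its outputs. Molecular energy models do this when badly chosen single-atom energies distort the fitted interactions between atoms.

My equivalent is the MNI seed. It can bias FAST even at initialization, and averaging keeps some of that bias. If I wanted accurate volumes, I'd need time to build age-matched priors from prior-free segmentations and rerun with them active from start to finish.

But that error matters only if I'm claiming something about anatomy. I'm asking whether two computers perform the same calculation. Both get the same priors, so a faithfully reproduced bias counts as a pass, and any differing voxel counts as a failure.

I'll book one pass on each machine, leave the script alone, and subtract the corresponding maps.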